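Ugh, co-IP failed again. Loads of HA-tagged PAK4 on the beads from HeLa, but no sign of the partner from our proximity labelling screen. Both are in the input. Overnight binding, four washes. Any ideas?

Most likely the interaction is weak or transient and falls apart during the IP. Cut binding to 1 to 2 hours at 4°C, using fresh, concentrated lysate in 0.3% NP-40 and 100 to 150 mM NaCl with phosphatase inhibitors, then do three quick washes.

In parallel, crosslink PBS-rinsed cells with 1 mM DSP for 30 minutes, quench with Tris, and elute the IP in reducing sample buffer. Include an empty vector control and blot for a known partner such as 14-3-3.

If that's blank, try the reverse IP, move the tag, or coexpress active CDC42 in case binding depends on PAK4's localisation. Proximity labelling also catches neighbours that never bind, so a proximity ligation assay may be the better way to validate this hit.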